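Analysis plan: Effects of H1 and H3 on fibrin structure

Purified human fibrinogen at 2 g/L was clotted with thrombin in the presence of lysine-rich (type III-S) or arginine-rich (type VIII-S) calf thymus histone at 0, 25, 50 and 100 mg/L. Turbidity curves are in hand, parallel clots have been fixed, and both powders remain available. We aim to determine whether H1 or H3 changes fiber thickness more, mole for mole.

The molar comparison requires additional clots made with recombinant or individually purified H1 and H3. Although III-S should be largely H1 variants, VIII-S is expected to contain chiefly H4 and H2 variants and cannot represent H3. The existing material will be handled as follows.

1. We will report VIII-S as mixed core histones, by mass and lot, avoiding even the term "H3-enriched".
2. Both powders will undergo tryptic LC-MS/MS, with variants grouped into families and shared peptides counted once. Low H3 will not be treated as digestion failure. Our measurements will override the expected ranking, which comes from a single laboratory.
3. Quantitative immunoblots against purified standards will check for H3 missed because its peptides are short.
4. Only then will we calculate µM as mass fraction × total mg/L ÷ kDa, using 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B.
5. Fiber diameters will be measured by electron microscopy against histone-free controls. VIII-S can thicken or thin fibers, so neither diameter nor turbidity will serve as evidence of identity.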